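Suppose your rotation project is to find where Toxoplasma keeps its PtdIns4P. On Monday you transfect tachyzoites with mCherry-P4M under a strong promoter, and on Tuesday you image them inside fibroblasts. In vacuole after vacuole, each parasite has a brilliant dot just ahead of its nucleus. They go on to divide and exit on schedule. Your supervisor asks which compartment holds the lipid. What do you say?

You will want to say the Golgi, but your probe probably built that dot. Plenty of tightly binding P4M makes dense granule cargo pile up in unusually small vesicles, probably by tying up the lipid. The parasites grow happily anyway, so their health proves nothing. Look at the cargo instead. Stain GRA3 in your transfectants and in parasites with no probe. If scattered granules give way to a clump, the dot is induced. Then make your map from dim cells, or with a weaker binder such as GOLPH3, at levels where GRA3 still looks like the control.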